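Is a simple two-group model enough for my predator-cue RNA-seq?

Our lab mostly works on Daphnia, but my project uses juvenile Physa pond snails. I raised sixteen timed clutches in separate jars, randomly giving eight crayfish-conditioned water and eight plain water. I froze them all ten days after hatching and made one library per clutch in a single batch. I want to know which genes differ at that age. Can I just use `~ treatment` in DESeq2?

Yes, that model suits your design. The jar was the unit you randomized, each jar gave one library, and there is no preparation batch to account for.

Your labmates may use an extra step for their own animals. Late in an instar, Daphnia broods of the same age can be in different molt sub-stages. These can shape expression more than a predator cue does, and they can be unequally represented among treatments. The remedy there is to stage each brood with the premolt genes kkv and nvd1, compare like with like, and include a phase score in the model.

You have snails, though, and snails do not molt. They grow by adding to their shells and have no instars or premolt period. A snail chitin synthase would not measure molt phase, and adjusting for it could remove part of a real shell response to crayfish.

Go ahead with the raw counts and `~ treatment`. Inspect library quality and the sample plot as you normally would, then report fold changes with adjusted p-values.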